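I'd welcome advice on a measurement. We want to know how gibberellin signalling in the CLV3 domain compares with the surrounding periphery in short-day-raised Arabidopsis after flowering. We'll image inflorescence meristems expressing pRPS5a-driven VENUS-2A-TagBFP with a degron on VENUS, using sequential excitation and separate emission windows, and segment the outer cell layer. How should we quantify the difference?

People usually ask about bleed-through first, but your sequential acquisition and separate windows address that.

I would look instead at the built-in standard. Dividing by a standard only works if it keeps pace with the signal everywhere you compare. In yeast repair assays, a supposedly neutral control plasmid can transform a helicase mutant poorly, probably owing to its telomere repeats, making repair look better than it is. TagBFP is your control plasmid, and your two regions are the strains. Equal production doesn't guarantee proportional fluorescence, and any central shortfall in the ratio would pass for hormone action.

Such a shortfall is known in this reporter even without a degron, though its cause isn't, so you could overestimate stem-cell signalling. Grow a nondegradable line with matching promoter, fluorophores, linker and localisation. A hormone-insensitive degron is closest, but can be silenced, so build a degron-free version too. Map its ratio under identical imaging. Then divide the sensor's mean centre/periphery value by the control's, bootstrap plants from both lines, and claim stronger central signalling only for a quotient clearly under one.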